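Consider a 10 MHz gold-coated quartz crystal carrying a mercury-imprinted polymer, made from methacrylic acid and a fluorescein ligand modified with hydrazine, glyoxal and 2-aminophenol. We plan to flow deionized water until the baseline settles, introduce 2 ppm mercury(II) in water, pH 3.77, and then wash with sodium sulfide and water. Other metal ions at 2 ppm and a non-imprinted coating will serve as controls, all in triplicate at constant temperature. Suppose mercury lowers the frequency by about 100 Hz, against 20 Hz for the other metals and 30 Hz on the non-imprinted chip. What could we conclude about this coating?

At 10 MHz, each hertz corresponds to about 4.4 ng/cm² of rigid mass, so your 100 Hz represents roughly 440 ng/cm², or 2 nmol/cm² of mercury. On an electrode of around 0.2 cm², that is 90 ng, while each millilitre of sample supplies 2,000 ng. Supply is ample, and a few micrograms of polymer could plausibly provide the sites, although accompanying ions and water may contribute to the mass.

The switch to pH 3.77 deserves thought, because it brings roughly 170 µM acid alongside only 10 µM mercury. That barely changes the liquid's density or viscosity, but it could protonate the polymer and alter its hydration. However, methacrylic acid groups are already largely protonated in air-equilibrated deionized water, and further protonation tends to expel water and raise the frequency. More tellingly, the non-imprinted coating meets the same acid with much the same chemistry and moves only 30 Hz, including nonspecific binding. Imprinting would have to more than triple the acid response to explain your result, which is unlikely. A mercury-free blank at pH 3.77 would measure the small remaining contribution.

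Mercury's weight could also flatter the selectivity. Against a metal such as copper, a fivefold mass signal means only about 1.6 times as many bound ions. However, 2 ppm copper supplies about three times as many ions, so uptake relative to solution concentration still favours mercury fivefold. Near saturation, that ratio would reflect capacity more than affinity.

You could reasonably conclude that the coating takes up mercury(II) preferentially and that imprinting improves the uptake. The response is about five times that to the other metals and 3.3 times that of the non-imprinted chip, with roughly 70 Hz attributable to imprinting if the coating loads are comparable. These figures apply at 2 ppm under your conditions, while detection limits and performance in mixtures need their own measurements.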